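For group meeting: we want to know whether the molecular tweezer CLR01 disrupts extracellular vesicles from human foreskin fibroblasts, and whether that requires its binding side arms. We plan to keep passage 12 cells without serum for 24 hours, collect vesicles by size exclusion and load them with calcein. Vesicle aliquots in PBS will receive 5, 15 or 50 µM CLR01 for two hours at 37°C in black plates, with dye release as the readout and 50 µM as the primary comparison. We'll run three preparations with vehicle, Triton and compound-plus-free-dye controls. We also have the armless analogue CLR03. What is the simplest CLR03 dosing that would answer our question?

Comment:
Our question about the arms comes down to whether CLR03 releases dye under conditions where CLR01 does. Since we have already chosen 50 µM as the primary comparison, that is the natural place to match them. Lower CLR03 doses would help if we wanted relative potencies, but an analogue that is inactive at 50 µM is very unlikely to become disruptive at 5 or 15 µM.

Could charge alone produce leakage that we would credit to the tweezer cavity? CLR03 retains the central ring and both phosphates, so equal molarity closely matches the charge and counterions, and either compound adds very little ionic strength to PBS. Removing the arms also removes hydrophobic surface, which means we could not name the lipid or protein being bound. We are only asking whether the arms are required, though, so that limit is acceptable.

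An optical effect could imitate release, or quenching could make an active compound look inert. Our compound-plus-free-dye wells cover both possibilities for each compound, and anionic calcein is a poor guest for a tweezer that prefers cationic groups. Spontaneous leakage over two hours at 37°C will appear in the vehicle wells, while Triton will tell us whether a flat response simply reflects poorly loaded vesicles.

Serum withdrawal might change the mixture of vesicles we collect, and leftover protein could soak up some CLR01. However, serum-free collection followed by size exclusion keeps soluble protein low, and both compounds meet aliquots of the same material. Differences between harvests could alter the size of the effect without giving us any reason for a second titration.

We will use CLR03 at 50 µM only, in matched vehicle for the same two hours, alongside the CLR01 series and planned controls in all three preparations. We are confident that this is enough. Release with CLR01 while CLR03 stays near vehicle would show that the arms are needed at that concentration.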